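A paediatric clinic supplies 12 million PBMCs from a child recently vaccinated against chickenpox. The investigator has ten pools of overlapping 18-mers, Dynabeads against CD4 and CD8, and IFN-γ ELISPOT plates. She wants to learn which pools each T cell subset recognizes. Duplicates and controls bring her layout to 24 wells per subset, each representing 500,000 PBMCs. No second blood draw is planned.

**Question 1. How can she fill both sets of wells?**

She should make one anti-CD8 separation and use both fractions. Depleting two half-samples would give only 12 wells per subset, because useful cells leave with the discarded beads. CD8 cells still on beads respond about as well as CD4-depleted PBMCs without extra antigen-presenting cells, probably by presenting peptide to each other. The reverse is a poor choice, since captured CD4 cells may yield only a third of their spots.

**Question 2. What does she do at the bench?**

She suspends the cells in 2 ml of PBS with 2% serum, giving 6 million/ml, and adds five to ten washed anti-CD8 beads per expected CD8 cell. After rocking for 20 minutes at 4°C, she applies the magnet. She collects the free cells, clears them magnetically again, and pellets them for the CD4 wells. She washes the captured cells twice, leaving their beads on.

Each fraction goes into 1 ml of culture medium per 5 million starting PBMCs, here 2.4 ml, and is plated at 100 µl per well. Each peptide's final concentration is 3.3 µg/ml for CD8 and 0.33 µg/ml for CD4. A shared low dose could erase CD8 responses, while a shared high dose could cut CD4 counts roughly threefold. She incubates for 24 hours and reports spots per 500,000 starting PBMCs.

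**Question 3. What should she verify beforehand?**

The evidence comes from one laboratory and is especially thin for the CD4 losses. Using known responders, she should titrate both fractions with matched DMSO and compare captured CD8 cells with CD4-depleted PBMCs from equal starting numbers. Flow cytometry, if available, should show over 95% CD8 depletion. A common viral CD8 epitope pool checks responsiveness, although some donors will not recognize it. Sensitivity to very weak responses remains uncertain.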